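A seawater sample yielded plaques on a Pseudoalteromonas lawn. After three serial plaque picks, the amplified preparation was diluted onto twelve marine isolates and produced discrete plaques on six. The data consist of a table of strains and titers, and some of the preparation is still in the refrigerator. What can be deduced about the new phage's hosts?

Establish how many phages the tested preparation contains before assigning it a biology. The need follows from how plaques arise.

A plaque records replication by something in the inoculum. If phage A infects the set of strains H(A), and phage B infects H(B), their mixture plaques on H(A) ∪ H(B). One broader phage would give the same pattern. Serial picking does not settle the matter, since particles might travel together or the host might release a prophage. How often mixtures persist is uncertain.

We therefore need observations on which the explanations differ. Unrelated genomes assemble separately, so sequence the preparation and examine all well-covered de novo contigs, excluding misassembly. Different particles may form separate size groups, so measure many capsids and complete tails by electron microscopy.

To connect those observations, note that tail length T is roughly proportional to tape measure gene length G. From T ≈ kG, it follows that T(A)/T(B) ≈ G(A)/G(B). This suggests a pairing only when both phages have tails that differ well beyond measurement scatter.

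Finally, resolve the union by running genome-specific PCR on plaques from all six hosts, alongside uninfected lawns. Without these checks, the table characterizes only the preparation.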